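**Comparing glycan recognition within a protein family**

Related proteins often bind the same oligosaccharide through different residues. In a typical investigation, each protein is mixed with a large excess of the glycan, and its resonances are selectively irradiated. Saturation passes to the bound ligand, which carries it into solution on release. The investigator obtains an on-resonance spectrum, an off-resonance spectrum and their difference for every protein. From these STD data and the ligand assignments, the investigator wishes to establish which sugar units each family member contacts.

A proton can report saturation only while its signal remains visible. In fast exchange, binding adds a linewidth of roughly pΔω²/(πk), where p is the bound fraction of ligand, Δω is the shift change in radians per second, and k is the exchange rate. Since the shift is squared, high fields and stacking against aromatic side chains can erase the signals of a central binding residue, even at 50-fold excess. A routine map then places the epitope on whichever residues stay sharp.

Each protein must therefore be assessed separately, as follows.

1. Measure the free glycan with buffer, field and temperature unchanged. Classify signals that are broad from the outset, such as those beside a linker with interconverting conformers, as undetermined.
2. Before selecting reporter protons, superimpose this spectrum on the off-resonance spectrum of the mixture. Examine every assigned signal for added width and lost height. Include an unfiltered spectrum, because relaxation filters weaken broad lines further.
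3. In the absence of marked selective broadening, compute STD = (I_off − I_on)/I_off and express the results relative to the strongest proton. Initial slopes lessen relaxation bias but cannot rescue a vanished signal.
4. In the presence of severe, selective, protein-induced broadening, calculate no percentages. Annotate the affected protons as probably involved and their STD as unmeasurable. Annotate visible protons with clear STD separately.
5. Combine the annotations. One broadened residue and another with strong STD probably both take part, possibly through different registers or domains. "No contact detected" requires both sharp lines and absent STD.
6. Restrict numerical comparisons to proteins that passed the overlay, and discuss the remainder qualitatively.

Direct evidence for this interpretation is limited, so it should be tested on the sample at hand. A competitor or a higher ligand excess should narrow the affected lines, and a change of field or temperature tests for exchange. Broadening alone yields neither distances nor affinities. When uniform, it locates no epitope and may reflect poor shimming, viscosity or aggregation.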